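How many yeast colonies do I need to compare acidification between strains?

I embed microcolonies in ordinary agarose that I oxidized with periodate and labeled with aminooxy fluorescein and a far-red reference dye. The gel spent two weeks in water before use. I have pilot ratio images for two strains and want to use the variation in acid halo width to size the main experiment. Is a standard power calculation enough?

Best answer: It will be, once the halo widths are trustworthy. Periodate activates only agarose chain ends, so little dye binds, and leftover dye can supply a large share of the signal after weeks in water. If either dye moves, your ratios can be biased in a way that more colonies won't fix. Clean washes cannot rule out slow release.

Purify cell-free, non-crosslinked material in the dark, using solvent-resistant filters. Scale these volumes from 150 mg dry agarose, or about 10 g of 1.5% gel.

1. Drain it and rinse with 100 mL water, 150 mL acetone and 5 mL DMSO.
2. Dissolve it completely in 20 mL DMSO, which takes about 90 minutes. Taking the network apart probably frees the retained dye.
3. Add acetone until no further dense solid appears.
4. Filter, rinse with 100 mL acetone and leave overnight in 200 mL acetone.
5. Filter and rinse with 50 mL water followed by 100 mL acetone.
6. Air-dry for two days and store sealed at 4 °C.

Keep both the dissolution and the soak, since their separate contributions are unknown. The supporting evidence is limited, so check your own batch by fluorescence recovery after photobleaching.

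1. Dissolve the solid in boiling water, cast at 1.5% and cover with water.
2. Focus a confocal about 100 µm above the glass, record the baseline intensity Ipre and bleach a 10 µm spot down to I₀.
3. Record I(t) for about 500 seconds. Do this at several spots for both dyes, with one run lasting 1–2 hours.
4. Compute R(t) = [I(t) − I₀]/[Ipre − I₀], whose plateau estimates the mobile fraction.

Your water-washed gel serves as a positive control. If the purified gel recovers or resists bleaching, repeat the dissolution, precipitation and soak. Once both plateaus are indistinguishable from zero, redo the pilot and use its variance in your power calculation.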